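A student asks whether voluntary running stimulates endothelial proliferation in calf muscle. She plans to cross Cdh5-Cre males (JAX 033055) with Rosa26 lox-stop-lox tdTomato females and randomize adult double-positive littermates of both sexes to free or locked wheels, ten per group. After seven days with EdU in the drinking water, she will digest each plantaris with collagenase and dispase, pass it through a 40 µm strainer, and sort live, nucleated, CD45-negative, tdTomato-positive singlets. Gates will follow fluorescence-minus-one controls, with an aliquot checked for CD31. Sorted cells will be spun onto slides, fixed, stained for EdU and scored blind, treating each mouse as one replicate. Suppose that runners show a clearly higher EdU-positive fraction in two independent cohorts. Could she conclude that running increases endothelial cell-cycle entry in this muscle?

For a higher EdU fraction to fool us, either the scored cells would have to be something other than endothelium, or running would have to change labelling or recovery without changing proliferation.

We can start with identity. Constitutive Cdh5-Cre acts in the embryonic endothelium that gives rise to blood, so many adult leukocytes will carry tdTomato. Running could recruit recently divided myeloid cells into muscle and mimic the result. However, she excludes CD45-positive cells, requires a nucleus, which removes platelets and mature red cells, and checks CD31. Singlet gating limits attached pericytes, and any remaining pairs should be visible on the slides. Germline recombination would label every lineage, but that would fail the CD31 check conspicuously.

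Next we consider dose. Runners may drink more and therefore take in more EdU, which no sorting control would reveal. However, she scores nuclei as positive or negative after a week of exposure, using a sensitive stain. A modest intake difference should mainly alter brightness, and it cannot label cells that never replicated their DNA. It might shift a few borderline calls, but is unlikely to create a clear difference. The click reaction can also damage fluorescent proteins, but here it follows sorting, so cell identity is already settled.

Finally, digestion recovers only part of the endothelium, and exercised muscle might digest differently. Because the readout is a fraction within endothelial cells, overall yield largely cancels. We would need strong selection for labelled cells in just one group, and nothing here suggests that. Incorporation during DNA repair is also far weaker than replication labelling.

I am fairly confident that none of these risks warrants a change, so she should go ahead as planned. With a clear increase in both cohorts, she could conclude that seven days of voluntary running increases endothelial cell-cycle entry in the plantaris, measured as the fraction of cells that underwent S phase or descend from cells that did.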